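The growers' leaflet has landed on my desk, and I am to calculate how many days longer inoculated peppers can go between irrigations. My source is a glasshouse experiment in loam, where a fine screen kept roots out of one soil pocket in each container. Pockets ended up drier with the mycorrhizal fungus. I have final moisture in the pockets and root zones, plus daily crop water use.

Dividing extra depletion by daily use assumes that water would otherwise be unavailable. But screens can lose hydraulic contact with drying loam. Growers' unscreened soil might deliver the same water without any fungus.

I'll test that before promising days. I need replicate fungus-free cores at container density, 5 cm tall, with and without a horizontal screen halfway up. They'll evaporate upward from saturation while I weigh them twice daily and track tensiometers 1.25 cm above and below the midpoint.

Each root-zone moisture, converted through a retention curve, gives my upper potential. The paired lower potentials, converted back, give screened and unscreened pocket forecasts. I'll flag out-of-range values and allow for scatter, geometry, and drying pace.

Controls should fit the screened forecast. If inoculated pockets merely reach the unscreened one, I have no extra days to advertise from these data. Further drying would justify a field check.

This behaviour is sparsely documented, and our cores may show no barrier. Screens can also hide structural benefits, so I'll request retention and conductivity on intact, screen-free samples from both treatments.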